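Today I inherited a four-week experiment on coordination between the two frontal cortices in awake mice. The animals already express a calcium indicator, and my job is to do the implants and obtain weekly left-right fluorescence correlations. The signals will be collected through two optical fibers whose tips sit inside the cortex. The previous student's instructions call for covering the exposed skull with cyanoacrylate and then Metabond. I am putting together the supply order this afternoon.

First I need to trace where the light travels. When a camera looks through coated skull, self-setting adhesives can leave lasting blind patches, and coverslipped NOA61 lets me fix flaws before UV curing. Its record across labs is uneven, so I would pilot it for such a job.

My light travels inside fibers that end in the brain. A bubble in the surrounding cement cannot block it. I will order the cyanoacrylate and Metabond, anchor the ferrules to dry bone as written, keep their end faces clean, and confirm both signals after recovery.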